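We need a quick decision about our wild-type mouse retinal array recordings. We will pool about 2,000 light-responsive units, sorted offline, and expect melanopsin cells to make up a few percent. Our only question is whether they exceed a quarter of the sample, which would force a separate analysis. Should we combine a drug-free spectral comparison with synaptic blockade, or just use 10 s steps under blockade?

Sampling error would be most people's concern, but 2,000 units is ample.

Your count does depend on a downstream response, and such counts omit whatever is active without producing it. Blockade may reveal only a third of putative melanopsin cells, probably because the rest cannot spike unassisted. Results elsewhere are mixed, so anyone needing the exact proportion should check with cone-matched spectra.

You only need to know which side of 25% you are on. A typical blockade count of 2%, even tripled, is 6%, so the omission cannot change your decision.

Use blockade alone. Add 80 µM DNQX and 130 µM DL-AP4, confirm that flash responses vanish, and count the units responding to ten bright 10 s steps at 460 nm.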